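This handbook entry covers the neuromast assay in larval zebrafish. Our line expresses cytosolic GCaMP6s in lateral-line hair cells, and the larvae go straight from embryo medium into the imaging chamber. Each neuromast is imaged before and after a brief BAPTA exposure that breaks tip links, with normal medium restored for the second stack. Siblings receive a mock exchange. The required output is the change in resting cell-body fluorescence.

The light in these stacks comes from a protein that the cell makes and keeps in its cytosol. Hair cells loaded with AM esters differ, because dye apparently trapped in apical organelles stays bright and hides part of any decrease, forcing measurement into the basal half. Our larvae receive no ester, so use the whole soma.

1. Check that both stacks share the same settings and are unsaturated, because clipped pixels understate changes.
2. Register the stacks, since drift moves cells out of their outlines.
3. Exclude extruding or visibly damaged cells by shape, because dimming may be the treatment's real effect.
4. Outline each complete cell body without its bundle, which is a separate compartment. The large region reduces noise.
5. Subtract background from each mean and calculate F(after)/F(before), so that differences in expression cancel.
6. Average within each larva and compare with mock-treated siblings, which accounts for bleaching and handling.

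Report the result as relative fluorescence, since the sensor has not been calibrated.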